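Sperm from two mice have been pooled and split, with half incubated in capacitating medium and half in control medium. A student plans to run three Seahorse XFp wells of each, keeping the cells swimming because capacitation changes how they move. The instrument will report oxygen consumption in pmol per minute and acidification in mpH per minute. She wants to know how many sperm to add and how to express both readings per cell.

Each reading begins when the probe descends and encloses 2 µl. Oxygen and pH change through the activity of the cells in that space. If each sperm contributes a rate q and the concentration is c sperm per µl, the measured rate is R = q × c × 2 µl. Therefore:

**q = R / (c × 2 µl).**

For N sperm dispersed through 200 µl, c = N/200, so R = qN/100. The obvious calculation, R/N, thus returns a hundredth of the true value.

The same relation sets the load. One million sperm, enough when attached, supplies just 10,000 to the chamber. About eight million supplies 80,000, enough for stable rates without attachment. Oxygen depletion does not accumulate, because the probe lifts and mixing replenishes the chamber.

The procedure follows from this.

1. Finish capacitation, then bring both samples to 100 × 10⁶/ml using wide-bore tips.
2. Dispense 80 µl into each of six uncoated wells, and spin for one minute at 1,300 × g in each orientation.
3. Remove the supernatant and resuspend in 200 µl of modified Tyrode's medium, pH 7.4 and 37°C, with HEPES and bicarbonate replaced by NaCl. Fill both blanks.
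4. Equilibrate for 12 minutes, then repeat two minutes of mixing, one of waiting and three of measurement.
5. Obtain R by averaging cycles three to six, omitting the unstable opening pair.
6. Obtain c by mixing each well after the run and counting 10 µl, then solve for q.

The derivation assumes even dispersion, so cells that sink into the chamber will inflate q. It also assumes full reoxygenation. Support for this load is limited to one strain and instrument model, so she should confirm that raw oxygen rebounds and untreated rates stay level in both groups, extending mixing or reducing the load if needed.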